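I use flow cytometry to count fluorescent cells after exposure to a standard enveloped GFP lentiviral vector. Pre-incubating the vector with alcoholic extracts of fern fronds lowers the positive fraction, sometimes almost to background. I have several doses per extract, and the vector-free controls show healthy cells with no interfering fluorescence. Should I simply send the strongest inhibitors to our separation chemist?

Each reading reflects everything the alcohol pulled from the frond, usually including pheophorbide A from degraded chlorophyll. Around a tenth of a percent by mass can make an extract strongly inhibit enveloped particles, even with dark incubation. A cytometer registers that loss of infectivity just as a survival assay does, so your winners may merely contain more pigment.

Assay each extract for it by HPLC at 650 nm with an authentic standard. Then titrate pure pheophorbide A against your vector on three separate occasions, keeping cells and lighting unchanged. Other groups' findings are mixed, and this checks whether the concern applies to you.

Express inhibition as 1 − (treated positive fraction / vehicle positive fraction), and fit a Hill curve to the pigment data. Look up each extract's expected inhibition at dose × pigment mass fraction, then subtract it from the observed value. Where the expectation is nearly complete inhibition, retest at lower doses.

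Send extracts exceeding 80% inhibition whose surplus clears the uncertainty in both values. Don't reject everything containing pigment, because useful extracts often contain it too.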